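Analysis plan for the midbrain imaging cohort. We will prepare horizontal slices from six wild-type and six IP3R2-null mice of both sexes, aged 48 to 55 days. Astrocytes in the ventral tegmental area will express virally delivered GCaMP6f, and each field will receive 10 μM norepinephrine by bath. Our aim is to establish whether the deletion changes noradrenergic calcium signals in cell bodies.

Knockouts will be interpreted only after our wild-type somata demonstrably respond. This dose can recruit nearly all of them, but laboratories disagree for unexplained reasons.

Primary outcomes will be maximum ΔF/F0 and area under the curve during the first response minute, using a fixed pre-drug baseline. Traces will also be described as oscillating or sustained. Responder percentage will be secondary, because most knockout cells may pass threshold with roughly a third of the normal amplitude. That expectation has limited support, so we will check it against our individual traces.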